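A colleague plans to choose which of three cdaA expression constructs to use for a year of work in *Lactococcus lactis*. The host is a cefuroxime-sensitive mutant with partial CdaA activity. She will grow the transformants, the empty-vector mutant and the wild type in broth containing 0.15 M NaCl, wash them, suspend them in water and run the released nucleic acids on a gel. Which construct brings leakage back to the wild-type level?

Lysis in water depends on the medium the cells grew in, even after washing. Growth with NaCl makes this kind of mutant lyse less, so her empty-vector control will look sturdier than it should, and a useless construct could pass for a working one.

She should grow every strain in unsalted glucose-yeast extract (GY) broth, made with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. At an OD600 near 0.5, she should pellet 1.5 mL and wash it with 0.1 M K2HPO4, pH 6.5, containing 10 mM MgSO4, then with a tenfold dilution of that buffer. Each pellet goes into 100 µL of pure water and is spun within 1 minute, and 20 µL of supernatant goes on an agarose gel. A salted culture belongs there only as a rescue control.

The empty-vector mutant should give clearly brighter DNA and RNA bands than the wild type. She should take forward the construct whose lane, after unsalted growth, most resembles the wild type's.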